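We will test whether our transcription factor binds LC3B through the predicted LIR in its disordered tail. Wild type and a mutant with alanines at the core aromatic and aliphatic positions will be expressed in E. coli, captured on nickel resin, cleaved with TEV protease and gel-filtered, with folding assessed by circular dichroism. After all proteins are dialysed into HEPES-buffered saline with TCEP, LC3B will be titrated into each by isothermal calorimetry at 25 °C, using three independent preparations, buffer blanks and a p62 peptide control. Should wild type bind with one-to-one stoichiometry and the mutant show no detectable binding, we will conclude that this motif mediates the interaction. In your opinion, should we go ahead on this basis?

The conclusion depends on the heat coming from LC3B binding and on the mutant losing it for the right reason, so let's trace what the proteins meet on the way. E. coli will not supply the phosphorylation that strengthens some LIRs. That could hide a real interaction, but we are drawing a conclusion only if wild type binds. Bacterial proteases could clip the disordered tail, although clipping severe enough to erase binding only in the mutant, across three preparations, is unlikely.

Nickel resin can leach metal, and His tags can then promote artificial association. Cleavage, gel filtration and dialysis largely remove that route. TEV is selective enough that cutting within the tail is unlikely, and its leftover residues are the same in both constructs. A transcription factor may also carry bacterial nucleic acid, but that would hardly produce one-to-one binding that vanishes with two hydrophobic substitutions.

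In the calorimeter, HEPES contributes heat if binding exchanges protons, which changes the apparent enthalpy without creating a binding event. TCEP can acidify a solution, but dialysis matches the buffers, and blanks account for dilution heat. The mutant could conceivably bind with almost no enthalpy at 25 °C, yet it would have to retain affinity after losing both pocket-filling side chains while its heat happened to cancel. The p62 peptide independently shows that our LC3B is competent.

Finally, circular dichroism says little about a short disordered motif, but its job here is to exclude gross unfolding, and tail substitutions are unlikely to disturb the folded domain anyway.

We should go ahead as planned. I am confident that the stated result would carry little risk of misleading us about whether this motif mediates binding between the purified proteins.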